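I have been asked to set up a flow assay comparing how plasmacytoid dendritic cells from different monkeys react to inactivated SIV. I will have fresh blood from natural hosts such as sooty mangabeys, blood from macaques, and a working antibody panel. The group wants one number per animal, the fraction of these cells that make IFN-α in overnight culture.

What will my stain actually see? It sees only interferon still inside the cell. Induction is already strong at 2 hours, and mangabeys wind down before macaques, so stopping secretion at 8 hours could make a short response look absent. I will add brefeldin A at 10 µg/mL 2 hours after stimulation for every animal and harvest at 18 hours. I will also process blood immediately, since waiting may blunt mangabey cells. The timing evidence is limited, so I will compare 2-, 4- and 8-hour additions on one draw.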